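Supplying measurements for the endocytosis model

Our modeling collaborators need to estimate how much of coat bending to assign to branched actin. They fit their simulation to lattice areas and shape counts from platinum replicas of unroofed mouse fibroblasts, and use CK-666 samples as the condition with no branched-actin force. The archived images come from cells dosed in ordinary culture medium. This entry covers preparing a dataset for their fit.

1. Score the archived micrographs for lattices touching branched actin. CK-666 leaves many networks in 2–10% serum, and labeling those samples as force-free biases the fitted actin contribution downward.
2. Prepare new cells with about 18 hours in DMEM plus 0.1% FBS. Follow with 200 µM CK-666 in L-15 plus 0.1% FBS for 4 hours at 37°C, without added CO₂. Lowering serum is what makes surviving networks scarce.
3. Supply an identically starved 0.2% DMSO group as the model's baseline, with a 10% FBS group for reference. Otherwise, flattening caused by starvation gets attributed to actin loss.
4. Unroof promptly in ice-cold buffer with 2 µM phalloidin and fix immediately in 2% glutaraldehyde, because branches can return within 30 seconds of a warm wash containing serum.
5. Repeat the scoring in every group, since the regimen rests on qualitative evidence. Release shapes and areas when controls keep their networks and most treated lattices have none.
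6. Send those scores with the data. If branching remains common, mark inhibition as partial, because a small fitted force would then be inconclusive.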